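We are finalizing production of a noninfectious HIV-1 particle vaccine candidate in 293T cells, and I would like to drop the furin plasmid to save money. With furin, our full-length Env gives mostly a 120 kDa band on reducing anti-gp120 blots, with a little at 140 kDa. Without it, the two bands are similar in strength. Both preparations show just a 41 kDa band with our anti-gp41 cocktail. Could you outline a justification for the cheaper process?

Hold the change until you have identified the 140 kDa band. It is probably uncleaved gp160, especially as extra furin reduces it. Your cocktail result cannot establish equivalence, since antibodies that readily detect free gp41 may fail to detect precursor. That behavior is not well mapped across strains, so test your own material.

1. Run both preparations beside Env-free particles and a comparable amount of known gp160. After confirming the epitope, probe with 2F5, a membrane-proximal external region antibody, at 2 µg/ml. This is the key test. Even a weak specific band at 140 kDa, absent at 120, supports precursor. Disregard a blank if the gp160 control also fails.

2. Fully deglycosylate denatured, reduced samples with PNGase F. On an anti-gp120 blot, precursor leaves a product near 90 kDa above gp120 near 60. Endo H may not separate them. Stronger GNA lectin staining of the undigested upper band is further support.

3. Once the bands are assigned, compare lower/(lower + upper) between processes, using unsaturated anti-gp120 intensities with background removed.

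If the upper band is precursor, the cheaper process gives only roughly half-cleaved Env, and you should keep furin if cleavage matters to the product.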